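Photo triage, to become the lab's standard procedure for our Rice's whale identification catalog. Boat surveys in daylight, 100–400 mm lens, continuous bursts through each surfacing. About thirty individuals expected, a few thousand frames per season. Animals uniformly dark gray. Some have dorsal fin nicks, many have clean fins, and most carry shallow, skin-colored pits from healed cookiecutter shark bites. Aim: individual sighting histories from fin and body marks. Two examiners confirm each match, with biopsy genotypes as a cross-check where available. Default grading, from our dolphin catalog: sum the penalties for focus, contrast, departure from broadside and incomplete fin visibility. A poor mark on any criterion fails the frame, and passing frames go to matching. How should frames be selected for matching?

Your dolphin grading assumes that a good picture of the fin is a good picture of the animal's identity. That should hold for whales with nicks, since an outline reads well whenever it is sharp, broadside and distinct from the background. Many of your whales have clean fins, though, and will be recognized mainly by their pits.

A shallow pit the same color as the surrounding skin shows through shading and highlights. Light skimming the flank should reveal it, while flat frontal light or heavy overcast can erase it. A backlit fin can have excellent contrast against the sea while the body shows nothing. A frame could therefore pass every criterion and make a scarred whale look unmarked. Meanwhile, a somewhat oblique frame, or one taken before the fin clears the water, could show the pits clearly and fail.

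Bursts help because the skin's angle to the light changes as the whale rolls, but only if triage keeps the revealing frames. Two examiners guard against false matches, yet neither can recover marks missing from the pictures they receive. Genotypes can expose one whale cataloged twice, but only where both records have biopsies. So the risk remains that nicked whales accumulate good histories while clean-finned whales are missed or split into several identities. Among about thirty animals, even a few splits would matter.

Simply relaxing all the thresholds would admit more blur without selecting for visible relief. The grading needs to ask whether the skin is readable, and a few thousand frames per season is few enough to judge that by eye.

I would select frames by two independent routes, with a pass on either sufficient for matching. Keep the dolphin criteria for fin outlines. For body marks, grade focus, the area of flank exposed and whether the light reveals surface texture, with no automatic failure for an oblique angle or incomplete fin. Judge whether pits would be visible if present, so that heavily scarred whales do not pass more easily. From each surfacing, keep the best fin frame and the few frames that together show the most readable skin, labeled by side. Where the lighting hides texture, record that area as unreadable rather than unmarked.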